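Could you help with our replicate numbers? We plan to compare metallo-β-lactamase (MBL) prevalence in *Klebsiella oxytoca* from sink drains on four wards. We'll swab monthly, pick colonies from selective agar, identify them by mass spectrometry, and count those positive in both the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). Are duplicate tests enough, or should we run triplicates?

Before choosing, notice that you're identifying an enzyme through the behaviour of a dense, living culture. Enough cells can make feeble activity look strong, and anything that holds those cells back can pass for an enzyme inhibitor. Replicates would repeat both errors.

Your species has a chromosomal class A serine β-lactamase, and the mCIM uses roughly 500 times the cell density of broth microdilution. Susceptible isolates might therefore inflate your MBL count.

*Citrobacter sedlakii* with only its class A enzyme, SED-1, can exhaust the meropenem disk and test eCIM positive, possibly because EDTA plus meropenem suppresses the cells. The evidence is thin, and for *K. oxytoca* this is only a suspicion.

Spend the replicate budget on confirmation. For each double positive, obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Repeat the mCIM with imipenem and imipenem-relebactam disks beside serine and MBL controls, taking zone recovery as support for a serine enzyme. Real MBL producers can look susceptible and be PCR negative, so finish inhibitor testing or sequencing before removing any isolate from the count.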